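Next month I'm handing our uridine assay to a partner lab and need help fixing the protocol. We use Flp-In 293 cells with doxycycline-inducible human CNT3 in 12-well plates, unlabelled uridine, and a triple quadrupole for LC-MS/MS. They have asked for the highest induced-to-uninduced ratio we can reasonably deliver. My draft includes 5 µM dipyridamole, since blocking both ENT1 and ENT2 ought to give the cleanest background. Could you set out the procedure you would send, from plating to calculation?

The change that matters most is to replace dipyridamole with 50 nM nitrobenzylthioinosine (NBMPR), a selective ENT1 blocker. In your system, 5 µM dipyridamole actually raises the background. Uninduced cells read nearly four times higher and induced cells about twice as high, so your partners would get half the ratio. It might trap uridine by blocking its exit, or it might act on something else, such as metabolism; the cause is unknown.

This is the procedure I would send.

1. Seed replicate wells at the same density. Induce half with your usual doxycycline treatment, and leave the others uninduced on the same plate.

2. Prepare sodium-containing uptake buffer with 10 µM uridine and 50 nM NBMPR, and warm it to 37 °C. Use one batch for both groups.

3. Remove the medium and rinse the cells with warm buffer.

4. Add the uptake solution, so that NBMPR and uridine reach the cells together. Incubate for 10 minutes at 37 °C, staggering the wells to keep the timing equal.

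5. Aspirate, wash rapidly with ice-cold buffer, and extract by your normal method.

6. Quantify uridine by LC-MS/MS, normalising every well in the same way.

7. Divide the mean induced value by the mean uninduced value. Expect a ratio slightly above twenty. Report both values alongside it, because a strong induced signal alone says little about signal-to-background.

Tell your partners that NBMPR leaves the controls about where they would be without inhibitor. Its modest gain comes from a higher induced signal, so they can omit it and do nearly as well if they have none in stock.

Dipyridamole does give a somewhat larger induced-minus-uninduced difference, which is the quantity used for clearance. They have asked for a ratio, however, so send them the NBMPR version.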